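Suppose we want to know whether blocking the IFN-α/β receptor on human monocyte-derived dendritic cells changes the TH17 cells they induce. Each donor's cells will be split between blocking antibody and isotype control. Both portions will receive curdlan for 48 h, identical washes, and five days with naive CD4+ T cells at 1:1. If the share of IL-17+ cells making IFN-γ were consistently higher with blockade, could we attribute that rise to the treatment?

The calculation follows from what determines the counts in each well.

First, define the measurement. Among N live CD4+ T cells, let D make both IL-17 and IFN-γ, and let S make IL-17 without IFN-γ. Total IL-17+ frequency is (D + S)/N, and the co-producing fraction is f = D/(D + S).

Second, list what can move f. Donor, handling and antibody can all contribute, and so can priming time. In this system, f is around three quarters after 3 h of priming and around a fifth after 48 h, because briefly primed dendritic cells deliver too little active TGF-β. That becomes a problem when arms differ in priming time, or when a short-primed culture alone is taken to show the characteristic response to curdlan.

Third, see which of these influences differ here. The arms share a donor, washes and co-culture conditions, and both receive curdlan for 48 h. Priming time cannot explain a gap between them. The isotype control accounts for simply adding an antibody, which leaves receptor blockade as the systematic difference.

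Fourth, calculate d = f(blocked) − f(control) for each donor. If a donor's fractions were 0.50 and 0.20, for example, d would be 0.30, or 30 percentage points.

Fifth, average d across the n donors. For roughly normal differences, the 95% confidence interval is the mean ± t × s/√n, where s is the standard deviation of the differences and t is the critical value for n − 1 degrees of freedom. Show total IL-17+ frequency alongside it, so that readers can see whether the denominator changed.

None of this depends on the route by which blockade acts, and no extra priming arm is needed for the attribution. Run the ordinary paired comparison. If the interval lies above zero, conclude that IFN-α/β receptor blockade raises IFN-γ co-production with dendritic cells primed for 48 h.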